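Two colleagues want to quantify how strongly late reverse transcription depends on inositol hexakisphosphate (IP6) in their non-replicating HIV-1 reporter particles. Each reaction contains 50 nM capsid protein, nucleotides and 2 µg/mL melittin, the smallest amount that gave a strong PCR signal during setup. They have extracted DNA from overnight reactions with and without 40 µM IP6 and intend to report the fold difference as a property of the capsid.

Consider which particles contribute DNA. Unopened particles receive no nucleotides and contribute essentially none. Among N opened particles, suppose a fraction f remain protected without added IP6, perhaps by residual membrane. The rest are fully exposed.

For simplicity, let protected or IP6-supplemented cores finish synthesis with probability p, and exposed, unsupplemented cores with a much smaller probability q. The late yields are then:

L(with) = Np

L(without) = N[fp + (1 − f)q].

The first expression does not contain f. A strong supplemented yield therefore cannot show that protection is gone. Dividing gives:

R = L(with) / L(without) = p / [fp + (1 − f)q].

When f is near one, R is near one, however much an exposed capsid needs IP6. As melittin drives f toward zero, R rises and levels off at p/q. That plateau is the quantity the colleagues want, and a single dose cannot show whether they have reached it. Their dose is particularly doubtful because, at 50 nM capsid protein, late DNA can persist without IP6 below about 2.5 µg/mL.

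The procedure follows from this.

1. Keep particle input and buffer fixed, and test around 10 µg/mL melittin with a series of 1, 2.5, 5, 10 and 20 µg/mL.
2. Incubate each with and without 40 µM IP6 for 16 hours at 37°C, adding melittin-free and dNTP-free controls.
3. Measure early and late DNA, and confirm that the late signal needs dNTPs, since plasmid carryover also pushes R toward one.
4. Compute R at each dose, treating it as a lower bound if L(without) is at background.
5. Select a dose on the high plateau where L(with) remains strong.

This model is illustrative, and the underlying evidence is sparse and qualitative. Its prediction can be checked in any preparation: raising melittin should selectively lower L(without).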